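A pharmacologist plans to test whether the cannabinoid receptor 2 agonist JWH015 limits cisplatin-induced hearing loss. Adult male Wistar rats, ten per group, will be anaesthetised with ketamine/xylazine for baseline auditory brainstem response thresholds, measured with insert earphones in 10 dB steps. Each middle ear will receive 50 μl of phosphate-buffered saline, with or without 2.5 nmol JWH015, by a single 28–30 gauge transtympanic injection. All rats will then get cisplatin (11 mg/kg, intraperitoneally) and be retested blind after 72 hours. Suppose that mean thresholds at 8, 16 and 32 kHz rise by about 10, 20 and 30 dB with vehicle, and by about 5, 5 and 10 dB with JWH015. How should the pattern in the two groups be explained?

The injection could itself raise thresholds, since 50 μl roughly fills a rat's middle ear and retained fluid can cost tens of decibels. However, saline should largely drain through the Eustachian tube or be absorbed within hours to a day or so, well before retesting. A puncture about 0.3 mm wide involves roughly one percent of the eardrum and should cost a few decibels at most. Both groups receive the same injection, so a conductive explanation would require some 20 dB more loss at 32 kHz with vehicle alone, which is implausible.

The drug might also drain before acting. Yet 2.5 nmol in 50 μl is 50 μM, and even one percent of that concentration in perilymph would be roughly 500 nM, well above its receptor affinity. Exposure also overlaps the first hours, when circulating cisplatin is highest.

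The vehicle pattern therefore reflects typical cisplatin injury, worst in the basal, high-frequency cochlea, where outer hair cells are most vulnerable. JWH015 protects partially, by about 5, 15 and 20 dB. The benefit is greatest at the base, where there is most damage to prevent and drug entering through the round window is most concentrated. The 8 kHz difference is weak evidence with 10 dB steps, and attributing protection specifically to receptor 2 would require an antagonist or knockdown.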